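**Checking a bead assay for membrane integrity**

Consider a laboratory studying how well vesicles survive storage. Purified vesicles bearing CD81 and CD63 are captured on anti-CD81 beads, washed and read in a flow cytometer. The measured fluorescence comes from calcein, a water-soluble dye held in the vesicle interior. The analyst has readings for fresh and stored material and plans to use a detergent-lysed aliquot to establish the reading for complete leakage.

The right control depends on what generates the signal. Detergent can mislead when an assay captures one surface protein and detects a second. Tween-20 may then increase the response up to about threefold, probably because broken membranes supply additional pieces displaying both. On the limited evidence available, such assays are better served by some 20 minutes of sonication alone, verified with a time course.

Here, however, fluorescence requires a sealed compartment. Once the membrane opens, calcein escapes and is washed away. A fragment may still bind the bead and may still display CD63, but neither property makes it fluoresce. Ordinary detergent lysis is therefore appropriate.

Treat a matched aliquot with enough detergent that adding more lowers the reading no further. Wash and measure it exactly as for the other samples, and include beads without vesicles to show the instrument background. With equal vesicle inputs, calculate relative dye retention as (stored − lysed)/(fresh − lysed). A value close to one indicates that stored vesicles hold their contents about as well as fresh ones.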